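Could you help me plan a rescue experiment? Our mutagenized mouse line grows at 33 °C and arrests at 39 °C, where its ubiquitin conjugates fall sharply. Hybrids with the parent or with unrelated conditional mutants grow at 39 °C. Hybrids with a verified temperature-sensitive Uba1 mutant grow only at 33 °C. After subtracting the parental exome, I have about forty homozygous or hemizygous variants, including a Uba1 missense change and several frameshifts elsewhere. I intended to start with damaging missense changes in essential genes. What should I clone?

Go ahead with your ranking, and clone Uba1 first.

That ranking causes trouble when a line might have lost a gene that is dispensable in cooler cultures and required in hot ones. A frameshift could then be causal, and essentiality measured at 37 °C would be misleading. Your fusions, however, have already placed the defect in the Uba1 complementation group. This gene encodes the main ubiquitin-activating enzyme, which cells need at 33 °C too. Your allele must therefore retain activity in the cold, and a missense change is just what you would expect. The loss of conjugates agrees with this.

1. Confirm the substitution by Sanger sequencing of the mutant and parent. Uba1 is X-linked, so check that the mutant expresses no wild-type transcript.
2. Examine the residue's conservation and structural position. A buried or conserved site would support your interpretation, although rescue is the deciding test.
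3. Prepare wild-type Uba1 cDNA, the same cDNA with your substitution, and an empty vector. Use a moderate promoter, since overproducing a partly active enzyme can conceal its defect.
4. Introduce each construct and select at 33 °C. Verify that the two cDNAs are expressed at similar levels.
5. Split each population between 33 °C and 39 °C, with the parent alongside. Blot for ubiquitin conjugates, inspect morphology after about a day, and follow growth for several days. Accept the variant as causal if wild-type cDNA restores these features and comparably expressed mutant cDNA does not.
6. If the comparison is ambiguous, correct the substitution at the endogenous locus, recover clones at 33 °C, and test their growth at 39 °C.

You do not need constructs for the frameshifted genes. Nor is there reason to seek a Uba1 knockout that grows in the cold, because those cells would not survive.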